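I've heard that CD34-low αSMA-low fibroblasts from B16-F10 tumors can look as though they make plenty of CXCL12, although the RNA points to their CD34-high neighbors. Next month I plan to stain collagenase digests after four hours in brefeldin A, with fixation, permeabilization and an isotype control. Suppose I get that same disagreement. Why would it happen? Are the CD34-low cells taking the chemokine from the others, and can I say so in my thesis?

The disagreement is real in this system. Both subsets stain strongly, Cxcl12 transcript is enriched in the CD34-high cells, and most of the signal on CD34-low αSMA-low cells sits on their surface. Permeabilization lets the antibody inside without stopping it from binding outside. Brefeldin A doesn't remove protein that is already attached, and your isotype can't tell the two locations apart.

Where that surface protein comes from is unsettled. Capture from other cells is possible, but these fibroblasts could also be holding on to their own product. It is also unproven that they carry it in the intact tumor, because binding could happen during warm processing. Your thesis can offer capture as a hypothesis, but not as a finding.

Here is how I would run the experiment.

1. Reserve some unfixed cells from each tumor for RNA, and put the rest through your incubation.
2. Divide the incubated suspension in two.
3. Keep one half cold and intact, stain for CXCL12, and wash. Only then fix and permeabilize it for αSMA.
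4. Fix and permeabilize the other half before adding the same CXCL12 antibody.
5. Give each half its own background control, gate the same subsets, and look for populations that are already bright without permeabilization.
6. Measure Cxcl12 in each subset by single-cell RNA sequencing, or by qPCR on sorted cells beside a known producer.

The intact half matters most, since it reveals an external signal that your current protocol would simply score as high. The RNA then addresses production, and a subset with ample transcript stays a candidate wherever its protein lies.

If the CD34-low αSMA-low signal is mainly external, write that these cells carry surface-associated CXCL12 after digestion, and call them producers only if their own transcript level backs you up.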